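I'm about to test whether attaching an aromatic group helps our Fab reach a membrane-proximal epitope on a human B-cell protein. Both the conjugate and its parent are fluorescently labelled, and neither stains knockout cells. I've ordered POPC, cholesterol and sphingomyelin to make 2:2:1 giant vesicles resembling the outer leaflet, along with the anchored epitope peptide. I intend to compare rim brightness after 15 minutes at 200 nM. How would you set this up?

First, coat the vesicles with enough PEG-lipid to silence binding without peptide. Your conjugate may stick to bare, cholesterol-rich lipid and mimic improved recognition. Knockout cells can miss this, probably because their glycocalyx keeps it away.

Prepare peptide-free batches with x = 0–5 mol% DSPE-PEG2000, using 0.4(100−x) mol% each of POPC and cholesterol and 0.2(100−x) mol% sphingomyelin. Under your planned incubation, divide equatorial intensity by background for 20 or more vesicles per batch. Take the smallest x that brings the conjugate down to the parent's reading. About 3 is likely, but the evidence covers only one Fab, so trust your titration.

Next, add one epitope peptide per 250 lipids in solvent before electroformation. Compare both Fabs on coated vesicles with epitope, without it, and with its key residues changed to alanine. Only the intact epitope should give signal, matching your positive and knockout cells.

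Include epitope-bearing PEGylated POPC as a positive control, titrated separately and probably needing 5 mol%. The parent may bind there yet fail to reach its epitope in cholesterol-rich membranes.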